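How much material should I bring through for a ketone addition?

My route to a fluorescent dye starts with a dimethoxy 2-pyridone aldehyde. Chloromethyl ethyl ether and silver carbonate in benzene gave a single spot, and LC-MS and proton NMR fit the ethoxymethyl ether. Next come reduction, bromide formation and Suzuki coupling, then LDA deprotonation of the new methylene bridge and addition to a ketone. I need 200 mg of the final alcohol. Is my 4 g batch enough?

Run a carbon spectrum before committing any of it. The methylene attached to the pyridone appears near 91 ppm on oxygen, or around 71–78 ppm on nitrogen. Your data fit either. With this chloroether, silver can give exclusively N-protection, and that isomer may yield no adduct despite forming a coloured anion.

If yours is N-protected, restart without silver, using DIPEA (2 equivalents) and chloroether (3 equivalents, a volatile carcinogen) in dry DMF for 3 hours at room temperature. Budget on isolating roughly two-thirds as O-ether, but test a portion first, since precedent is narrow.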